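Could your test conditions be too gentle? In heart clinics, some patches of atrial tissue look electrically healthy at a slow paced beat and lose voltage only when driven fast. Mapping at both rates is needed to recognise them.

In cell culture, one RNA-detecting pathway causes little death in otherwise healthy HeLa cells, but kills efficiently once their protein production is blocked. Either system, examined only at ease, gives an incomplete account of its behaviour.

Consider this when ordering plates from our media facility.

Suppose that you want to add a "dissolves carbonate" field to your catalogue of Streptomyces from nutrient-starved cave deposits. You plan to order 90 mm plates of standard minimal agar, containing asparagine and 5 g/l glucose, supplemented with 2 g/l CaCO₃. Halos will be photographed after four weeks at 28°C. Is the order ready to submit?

Each entry would rest on one pampered culture, in which traits associated with hardship can stay hidden. Your sugar-fed colony is like the slowly paced heart or the healthy cell, though the resemblance explains no mechanism. On this medium, most of your true dissolvers could enter the catalogue as negatives.

Glucose suppresses clearing by cave Streptomyces on minimal agar, despite promoting it on dilute nutrient agar. The suppression remains unexplained. Please order two matched batches of minimal agar with 2 g/l CaCO₃: a primary batch marked "no added sugar", and a second with 5 g/l glucose. Spot every strain on both, keep uninoculated plates of each, and give each medium its own column in the catalogue.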